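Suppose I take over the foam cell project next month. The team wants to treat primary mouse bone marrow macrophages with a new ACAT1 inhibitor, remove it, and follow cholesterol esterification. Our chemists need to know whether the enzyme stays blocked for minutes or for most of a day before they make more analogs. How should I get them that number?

Pulsing live cells with oleate could mislead me. After K-604 removal, esterification overshoots vehicle in N9, SH-SY5Y and CHO cells. Whether that extends to primary macrophages or our compound is unsettled, but lysate in mixed micelles with surplus cholesterol is the place to start.

The essential check is that lysate from treated, unwashed macrophages is still inhibited. K-604's effect survives the detergent and dilution. If ours doesn't, this assay can't time recovery.

Using six-well plates, I'll lyse in 75 µL per well of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS plus protease inhibitors. I'll transfer 10 µL to 100 µL of micelles made with 1.8 mM cholesterol, 11.1 mM phosphatidylcholine and 9.3 mM taurocholate. Next come ten minutes at 37°C with radiolabeled oleoyl-CoA, chloroform:methanol (2:1) extraction, TLC and cholesteryl ester counting.

I can't borrow K-604's one-hour recovery in N9, and F12511 still inhibits strongly after eight hours. If the check passes, I'll sample from 30 minutes to 24 hours, comparing activity per milligram of protein with identically washed vehicle at each time.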